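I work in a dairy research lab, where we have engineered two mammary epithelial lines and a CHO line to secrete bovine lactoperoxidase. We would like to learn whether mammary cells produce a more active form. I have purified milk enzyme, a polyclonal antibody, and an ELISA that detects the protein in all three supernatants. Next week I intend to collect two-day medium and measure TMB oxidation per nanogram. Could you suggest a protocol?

Most people would harvest the medium and divide activity by antigen, but that assumes the enzyme stays intact until harvest. For the related myeloperoxidase, it does not. Cells and lit medium produce hydrogen peroxide, leaving permanently inactive protein that an ELISA still detects, in proportions that vary by line. Catalase during culture prevents nearly all of that loss. The evidence comes from a few lines making myeloperoxidase, so lactoperoxidase needs its own test.

1. Build the experiment around paired cultures grown with and without catalase, since adding it only at harvest is too late. Use complete medium in darkness, and give untransfected cells catalase as a blank. Explore doses around 0.5 µM, seeking one at which specific activity levels off in all three lines.
2. Exchange the medium daily, catalase included, and combine the two collections in the same way for each line.
3. As you collect, add PMSF to 1 mM and another 50 nM catalase. Clarify and keep at −80°C.
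4. Concentrate if necessary, after confirming recovery with your milk enzyme. Combine about 7 mL of medium with 7 mL of pH 7.3 buffer plus catalase, apply to 50 µL of SP-Sepharose, wash in 200 mM NaCl, release with 1 M NaCl, and dialyze.
5. Trap the enzyme on high-binding plates coated with your antibody at 2 µg/mL, checking that the bound standard remains active. Wash out serum and catalase, which would distort the peroxide-dependent readout, then incubate with TMB for 30–45 minutes.
6. Reserve separate wells for ELISA, since turnover can damage antigen.
7. Use your milk enzyme for both curves. The myeloperoxidase ranges, around 4–250 ng/mL for activity and 0.5–30 ng/mL for antigen, may need adjusting. Compute 100 × active enzyme / total enzyme.

See whether protection brings the samples near the milk standard. A mammary advantage that vanishes with catalase reflects gentler culture conditions. One that holds at saturating doses suggests a different enzyme form.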